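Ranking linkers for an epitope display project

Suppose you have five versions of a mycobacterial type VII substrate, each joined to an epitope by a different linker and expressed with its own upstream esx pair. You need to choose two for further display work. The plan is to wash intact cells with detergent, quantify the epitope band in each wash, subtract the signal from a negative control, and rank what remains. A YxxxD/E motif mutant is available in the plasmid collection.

1. Build the negative control by deleting the upstream esx pair. This choice matters most, because every corrected value depends on it. With one heterologous ESX-5 substrate in Mycobacterium marinum, the motif mutant disappears from the medium but stays Genapol-extractable, whereas the pair deletion is detectable only in the cells. For your carrier, assume that loss of release says nothing reliable about extraction. Subtracting a motif mutant's band could make useful linkers look like failures.

2. Grow the intact and deletion constructs side by side, so that culture conditions do not distort the comparison.

3. Harvest the cells and TCA-precipitate the supernatant. This recovers released protein, which the wash does not measure.

4. Rotate intact cells in 0.5% Genapol X-080 in PBS for 30 minutes at room temperature. Separate the extract from the cells carefully, since carried-over cells add signal.

5. Blot cells, supernatant and extract together. Constructs that look identical in the medium can differ in the extract, and the cell lane shows whether the control makes the protein at all. Probe GroEL for lysis and, in a host that makes it, PE_PGRS for secretion and extraction.

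6. Include a dilution series of the intact sample, because this is a different carrier and the deletion may lower its abundance. At matched cellular substrate levels, look for a band in the intact extract and none in the control. If the control retains a band or is expressed too weakly, a mutant of the responsible secretion system is the next control to try.

7. Report the ranking as extractable protein. Genapol might also reach an envelope pool that has not finished export, so an empty control does not establish exposure.

8. Rank the five linkers against the pair deletion, stain intact bacteria for the epitope, and advance the two highest-ranked versions that also stain.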